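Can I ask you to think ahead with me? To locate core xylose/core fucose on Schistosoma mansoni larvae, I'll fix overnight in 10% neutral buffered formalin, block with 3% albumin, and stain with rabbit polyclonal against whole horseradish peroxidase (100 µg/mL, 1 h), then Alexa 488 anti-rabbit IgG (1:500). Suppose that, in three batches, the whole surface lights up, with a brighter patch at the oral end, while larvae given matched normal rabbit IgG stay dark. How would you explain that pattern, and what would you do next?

Let's follow the glycan from larva to image. It starts on N-glycosylated proteins, some at the surface and some in glands or other tissues. Formalin crosslinks those proteins while leaving the sugars essentially intact. We may wash away loose secretions, but anchored material stays. Fixation can also open membranes, so we may see epitopes that a living larva conceals. That limits claims about live exposure without undermining localisation.

Next we add the antibody, and ask where else it could go. Dark normal IgG controls make Fc binding, general stickiness, secondary antibody binding and autofluorescence poor explanations, including at the oral end. They don't exclude antibodies against the peroxidase polypeptide, which our polyclonal certainly contains. To explain this picture, though, those would need an abundant cross-reacting protein across the whole surface. Schistosomes have no close counterpart of this plant enzyme, whereas they do make core xylose and core α1,3-fucose, which are major targets of anti-peroxidase sera. Protein cross-reaction is therefore unlikely to dominate.

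Finally, we wash off unbound antibody and turn what remains into fluorescence. Brightness reflects accessible epitope, so poorly penetrated internal stores are undercounted. The oral end is where the acetabular and head glands discharge, making it a natural place for glycoproteins to be both concentrated and reachable.

We would read the pattern as core xylose and/or core fucose distributed over the larval surface, with the oral patch probably representing gland openings or adherent secretions. Next we would preabsorb the antibody with an unrelated plant glycoprotein such as inactivated bromelain, and separately treat larvae with mild periodate alongside a mock treatment. We expect both to reduce staining strongly. Confocal sections would place the patch, staining live larvae would test exposure, and xylose-specific and fucose-specific antibodies would separate the two epitopes.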